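When testing how osmolarity affects lymphatic contractions, it is unsafe to treat sorbitol and mannitol as interchangeable, inert substitutes for glucose. In rat diaphragm lymphatics, sorbitol slows contractions dose-dependently even at constant osmolarity: replacing 33 mM glucose with it roughly halves frequency within 10 minutes. Varying sorbitol therefore confounds osmolarity with sorbitol dose. Nor can you assume your buffer's glucose is neutral. In mouse popliteal lymphatics, 23 mM glucose lowers frequency relative to 5 mM.

First compare frequency at your glucose level and at about 5 mM, then equilibrate at a non-suppressive level. Hold glucose and salts fixed and vary mannitol. In rat diaphragm, replacing half of the 33 mM glucose with mannitol largely preserves frequency for about 20 minutes, whereas full replacement slows contractions slightly. Avoid lowering osmolarity by removing NaCl, which nearly stops these vessels at 290 mOsm.

For rat diaphragm, use (in mM) 119 NaCl, 5 KCl, 25 HEPES, 2 CaCl2, 2 MgCl2 and 16.5 glucose, at pH 7.4 and 37°C. Add 1, 16.5 or 33 mM mannitol for 290, 308 (control) or 324 mOsm, and confirm by osmometer. This glucose level is untested against 5 mM in that tissue, so lower it if it proves suppressive, then rebalance osmolarity and revalidate.

Record 5 minutes in control solution, then apply one test solution per specimen, comparing peak and late frequency with baseline and time-matched controls. Keep total mannitol exposure, including equilibration, within about 20 minutes. Frequency becomes inconsistent after that, judging from limited bench experience.

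Sorbitol may act through the polyol pathway, in which it is an intermediate, but that explanation is untested. Mannitol is the better choice in this tissue whatever the mechanism.

For a different preparation or recipe, test your osmolyte at constant osmolarity and non-suppressive glucose against time-matched vessels without it. Record within the period where they agree, or change osmolyte or dose if they diverge early.

Sorbitol slowing is established in excised diaphragm from adult male Wistar rats. Other beds, other species and pressurized vessels are untested, so treat sorbitol as suspect there. Responses to added mannitol differ between preparations: it slows rat diaphragm lymphatics but not mouse popliteal ones.

By default, fix glucose at a non-suppressive level, vary osmolarity with mannitol, and finish rat diaphragm recordings within 20 minutes of first mannitol exposure.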